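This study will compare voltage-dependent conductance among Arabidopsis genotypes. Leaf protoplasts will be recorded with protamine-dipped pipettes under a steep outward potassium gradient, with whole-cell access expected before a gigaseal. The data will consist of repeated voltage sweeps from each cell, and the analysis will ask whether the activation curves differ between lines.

Each curve arises from sweeps collected over several minutes, so it depends on a cell that stays steady. Informal experience shows that negative holding in such cells often produces progressively larger inward current and ends the recording, whereas current at 0 mV usually declines to a plateau. We will therefore command 0 mV before contact, allow about ten minutes for stabilization, and restore that command for 20–30 seconds between sweeps. Channels remain open there, so we will omit ordinary leak subtraction and compare genotypes using Boltzmann fits with a constant background.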